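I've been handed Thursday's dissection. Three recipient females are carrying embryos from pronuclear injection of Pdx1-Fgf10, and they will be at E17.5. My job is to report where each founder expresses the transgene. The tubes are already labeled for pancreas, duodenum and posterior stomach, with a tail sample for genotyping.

I need five more tubes per embryo, one for each lung lobe. Pdx1 is faintly active in early lung, and FGF10 seems to keep those cells going, so the usual map undersells this construct. I should expect malformed lungs in about half the founders, though that estimate is loose. Sometimes just one lobe is involved, which a single snip could miss. I'll split each lobe between transgene-specific RT-PCR and in situ hybridization at several depths, and use nontransgenic littermates as my negatives.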